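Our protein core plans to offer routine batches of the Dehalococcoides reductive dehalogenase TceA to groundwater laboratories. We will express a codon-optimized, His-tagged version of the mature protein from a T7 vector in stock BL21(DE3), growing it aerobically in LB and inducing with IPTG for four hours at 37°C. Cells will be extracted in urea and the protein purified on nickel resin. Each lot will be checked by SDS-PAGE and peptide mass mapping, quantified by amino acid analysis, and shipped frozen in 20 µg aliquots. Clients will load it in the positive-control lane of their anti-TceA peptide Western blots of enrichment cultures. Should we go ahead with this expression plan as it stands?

Your clients need a band of about the right size that carries the peptide their antibody recognizes. Active TceA requires a corrinoid and two iron-sulfur clusters, and aerobic expression in stock BL21(DE3) at 37°C will very probably give inactive inclusion bodies. That would ruin an enzyme standard, but this protein is going into SDS sample buffer to be detected through a linear epitope. Inclusion bodies actually help by protecting it from proteolysis, and nickel purification works well in urea.

Urea also generates cyanate, which can carbamylate lysines and could alter an epitope. Losing the signal would require modification of most copies of that particular site, however, which is unlikely with ordinary handling. Extensive carbamylation would also appear as 43 Da additions in your peptide maps.

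The His tag and linker add perhaps one or two kilodaltons, a small shift on a protein of nearly 60 kDa. Because you are expressing the mature sequence, the control should run close to the processed enzyme in the cultures. An antibody against the signal peptide would miss it, but would be equally unsuitable for detecting mature TceA in the samples.

Nickel resin retains a few E. coli proteins, which amino acid analysis would count as product. Your gel will reveal substantial contamination, and a modest concentration error hardly matters in a positive-control lane. Likewise, aggregates formed on freezing should dissolve in reducing sample buffer, and 20 µg is ample for blots that typically need nanograms.

I see little risk of this material failing in its intended use, so go ahead with the plan as it stands.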